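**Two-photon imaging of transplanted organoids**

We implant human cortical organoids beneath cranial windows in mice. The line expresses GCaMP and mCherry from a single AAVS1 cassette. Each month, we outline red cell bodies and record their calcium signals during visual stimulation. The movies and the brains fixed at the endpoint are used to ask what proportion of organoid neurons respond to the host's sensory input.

1. Verify that almost every cell is red before implantation, and keep sister organoids growing. Cassettes can turn off as neurons differentiate, even at AAVS1, and affected neurons vanish from the movies however active they are.

2. At the endpoint, pick neurons by human nuclear antigen and NeuN without viewing mCherry. This step matters most, because outlining red cells cannot reveal what is missing.

3. Score unamplified mCherry against the detection limit of live imaging. Record the detectable fraction, f, per mouse. Antibody enhancement would overstate what the microscope could see.

4. Compare detectability in DCX-positive and mature human neurons. Poorer visibility among mature cells suggests that the movies understate integration. This check is needed because evidence for the bias remains sparse.

5. With v as the responsive fraction of imaged neurons, report a range from f × v to f × v + 1 − f, before sampling error. Hidden neurons could all be unresponsive or all be responsive.

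6. Label plots as showing reporter-expressing neurons, since narrowing that range requires recordings that do not depend on the cassette.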